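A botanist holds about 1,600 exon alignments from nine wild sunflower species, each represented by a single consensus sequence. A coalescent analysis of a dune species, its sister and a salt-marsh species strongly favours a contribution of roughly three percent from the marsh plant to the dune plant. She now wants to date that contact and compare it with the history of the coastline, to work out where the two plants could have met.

Alignments like these record the history of the whole group, including exchanges among ancestors and among species left out of an analysis. Each consensus also blends two chromosome copies and says little about population size. With such data, decisive bpp support for weak introgression can come and go as species and other events are added. The model will supply a date even for a contact that never happened, so establish the event first.

Start nine-species runs on a fixed tree, using two random halves of the loci. Find the major exchanges elsewhere, including ancestral and sister pairs, fitting both directions with `thetamodel = linked-msci`. Meanwhile, run other triplets and sets of about five containing the lineages involved. Fit the intermediate and full sets with and without those exchanges.

For every run and direction, compute B ≈ Prior(φ<ε)/Posterior(φ<ε), where the introgression probability φ has a uniform prior. Use ε = 0.01, then 0.001. Values above 100 support contact, and values of 0.01 or less reject it.

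Compare the date with the coastline only if support persists, including with all nine species. Otherwise, conflicting verdicts leave both contact and date unresolved. Phased sequences from more dune plants may help, although that remedy is untested.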